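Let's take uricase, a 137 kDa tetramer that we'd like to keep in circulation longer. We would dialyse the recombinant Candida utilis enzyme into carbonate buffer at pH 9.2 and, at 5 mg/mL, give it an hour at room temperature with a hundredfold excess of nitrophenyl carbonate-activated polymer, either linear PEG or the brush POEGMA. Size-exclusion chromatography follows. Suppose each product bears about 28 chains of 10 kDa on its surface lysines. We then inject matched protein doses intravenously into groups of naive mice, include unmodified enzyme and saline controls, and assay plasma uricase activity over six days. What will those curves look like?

I'll start with the sizes. Twenty-eight 10 kDa chains add 280 kDa, giving a conjugate of about 420 kDa. The native tetramer is already too large for appreciable kidney filtration, so the benefit must come mainly from shielding it against cellular uptake and proteolysis. Both polymers should do that, assuming the POEGMA is a grade that stays soluble at body temperature.

Could coupling leave too little activity to follow? The enzyme is about 36 μM, so the polymer is about 3.6 mM, and the released nitrophenol is easily handled by ordinary carbonate buffer. Uricase works best at alkaline pH, making an hour at 9.2 mild treatment. Urate is only 168 Da and should diffuse readily through a hydrated coat of seven chains per subunit. Some activity may be lost, but even a halving would only lower the starting point, without changing the slope. It would take well over a tenfold loss to threaten the comparison, which seems unlikely. Measuring each preparation's specific activity accounts for any offset.

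I also wonder whether antibodies could arrive before the experiment ends. Naive mice need roughly four to six days to make appreciable anti-PEG IgM. That could steepen the last part of the PEG curve, but the separation from native enzyme will have been established days earlier.

So I expect unmodified uricase to fall quickly, with a half-life of roughly a few hours, approaching background within about a day. Both conjugates should show a modest early distribution drop and then a much slower decline, with half-lives of roughly one to two days, many times the total exposure, and activity probably still measurable on day six. Their curves should resemble each other far more than either resembles the native curve, and equal polymer mass doesn't tell me which will last longer. Saline controls should stay at baseline, since mouse uricase resides in liver peroxisomes.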